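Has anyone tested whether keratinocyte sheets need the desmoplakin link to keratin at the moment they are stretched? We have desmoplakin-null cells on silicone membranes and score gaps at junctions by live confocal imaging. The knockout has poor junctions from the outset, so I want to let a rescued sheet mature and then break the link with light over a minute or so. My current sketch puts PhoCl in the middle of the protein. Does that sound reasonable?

An intact junction is informative only if the link really opened while it was needed. Stretch cannot be trusted to release PhoCl quickly. That warning rests on talin alone, so verify separation whatever you build.

I would join two desmoplakin chains noncovalently, as N-terminal part–mCherry–AsLOV2 and Zdk2–YPet–C-terminal part, at a site that tolerates insertions. In darkness the pair withstands 11 to 16 pN for around one to three minutes, although sustained loads near 20 pN may defeat it. Pick V416L, since its sluggish rebinding keeps links open between flashes.

Establish that rescue in the dark needs both chains. Follow both tags at 514 and 561 nm, avoiding 488 nm. Then deliver repeated 458 nm pulses, starting at about 3 mW/cm² with four scan iterations. Give the same treatment to a light-insensitive control combining C450A, L514K, G528A, L531E and N538E. Pulse more often if necessary, as long as that control is unaffected.

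Finally, compare lit and unlit junctions with and without stretch. Expect gaps only during pulling, so a quiet resting sheet doesn't make the link dispensable.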